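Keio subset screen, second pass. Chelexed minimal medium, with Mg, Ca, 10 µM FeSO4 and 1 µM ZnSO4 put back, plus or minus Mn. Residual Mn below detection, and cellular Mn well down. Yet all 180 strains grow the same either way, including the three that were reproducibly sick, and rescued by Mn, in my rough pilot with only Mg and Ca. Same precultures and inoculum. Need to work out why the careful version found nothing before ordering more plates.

Most likely I rescued them with the iron. The pilot had no Fe added back, so it was low in both Fe and Mn. E. coli normally runs its mononuclear enzymes on iron and mainly needs Mn when iron is scarce or under peroxide stress. At 10 µM FeSO4, cells can be very low in Mn and not care, which fits my measurements. Zinc is the second candidate, if the three strains were also short of that. A difference between batches of base comes a distant third. Contamination and carryover look unlikely, given the low Mn readings and unchanged precultures.

I can settle this without more library plates. I'll take the three pilot hits and BW25113, plus the mntH deletion if I have it, and split one batch of Mg/Ca base into no addition, Fe only, Zn only and both. Each gets run with and without the pilot's Mn dose, in triplicate, which for four strains is 96 wells plus blanks. I want full curves, since endpoints can hide a longer lag or slower growth.

If Fe alone abolishes the defect, I'll titrate it at 0, 0.1, 0.3, 1, 3 and 10 µM from a fresh stock in dilute acid, keeping Zn at 1 µM. Then I'll rescreen at the level where the parent still grows decently and the three hits show the clearest Mn rescue. Specifying a low dose should be more reproducible than relying on whatever Chelex leaves behind. If Zn is responsible, I'll titrate that instead.

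If even the no-addition wells show nothing, this base probably has more residual iron than the pilot's. I'll check Fe in both, if any pilot medium is left, and re-Chelex or try roughly 50 to 200 µM dipyridyl, remembering that it binds other metals too. Mild peroxide stress is the fallback, though it asks a different question.

I'll hold the order until the three hits come back, and keep this pass as the iron-replete comparison.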